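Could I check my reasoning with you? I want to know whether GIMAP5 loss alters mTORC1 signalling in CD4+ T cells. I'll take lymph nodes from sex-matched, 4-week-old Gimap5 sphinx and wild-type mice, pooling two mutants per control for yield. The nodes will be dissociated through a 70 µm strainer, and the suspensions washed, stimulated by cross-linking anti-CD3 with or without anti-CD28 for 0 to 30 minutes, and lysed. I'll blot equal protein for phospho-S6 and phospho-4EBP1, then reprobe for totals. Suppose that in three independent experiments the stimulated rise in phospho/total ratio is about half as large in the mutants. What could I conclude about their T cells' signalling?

I'll start with what ends up in the lysate. There is no CD4 purification step, so the blot reports on all the lymph node cells, while anti-CD3 directly stimulates only the T cells. The stimulated rise in phosphoprotein therefore comes mainly from T cells, but total S6 and 4EBP1 come from everything present.

That matters because sphinx mice are lymphopenic. CD8 T cells are severely depleted early, and CD4 cells decline progressively. Using four-week-old animals limits the CD4 loss and later inflammatory disease, but it doesn't give me a normal node. B cells and myeloid populations are affected too, so I can't predict the exact proportions. Pooling two mutants restores cell number without restoring composition, and neither equal loading nor reprobing for totals corrects it.

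Could this be large enough? As a rough illustration, if T cells supplied 60% of the relevant protein in controls and 30% in mutants, identical signalling per T cell would give half the rise. Given this phenotype, a shift of that order is plausible, and it would recur in all three experiments. Much of the control response would also come from CD8 cells that the mutants largely lack. Differences in individual clones worry me much less, since anti-CD3 bypasses antigen specificity, although a shift from naive towards memory-like CD4 cells could contribute.

I could conclude only that mutant lymph node suspensions give a smaller response. I would expect composition to explain some or all of it, so the result would not establish an mTORC1 defect in CD4 T cells, though one may exist. I would measure phospho-S6 and phospho-4EBP1 by flow cytometry over the same time course, gating on live CD4 T cells and separating them by CD44 and CD62L. Alternatively, I would blot equal numbers of negatively selected naive CD4 cells of matched purity and viability. A reduction that persisted in those comparable cells would support altered signalling.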